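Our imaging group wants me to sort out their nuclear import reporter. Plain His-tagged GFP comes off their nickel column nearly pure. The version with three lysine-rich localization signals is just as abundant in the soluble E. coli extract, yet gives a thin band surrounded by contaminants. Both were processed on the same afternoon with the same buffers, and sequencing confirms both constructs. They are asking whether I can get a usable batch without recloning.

The plain GFP tells me that the resin and buffers work. What differs is the cationic extension, which may bury the tag or make the reporter cling to host proteins. I cannot tell which, but either could prevent capture however promptly I load. I will blot the unbound fractions to see.

Sarkosyl is worth trying before recloning. I associate it with inclusion bodies, but at 0.2% it can help soluble fusions bind without lasting unfolding. Timing matters here: it goes in ahead of the clearing spin, and the mixture turns slowly on the bench for 15–18 hours. I have no grounds for assuming that an hour on ice would do.

My buffer will be 40 mM Tris pH 8.0 with 500 mM NaCl, plus EDTA-free protease inhibitors for lysis. After clearing, filtering, loading and washing, I will run a gradient to 500 mM imidazole containing 0.2% sarkosyl, then dialyze.

Since the supporting evidence is narrow, half the lysate stays untreated. Success means less escaped reporter, a cleaner full-length band, no aggregation and unchanged brightness per mole.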